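Average something that changes with enough that doesn't, and the change all but disappears. Take the fruit fly brain. A few regions, under a twentieth of its wiring, are some 40% larger in males. Measure the textbook compartments, whose borders run elsewhere, and you overlook them. Look at those regions directly and they stand out. How you divide a specimen limits what you can discover.

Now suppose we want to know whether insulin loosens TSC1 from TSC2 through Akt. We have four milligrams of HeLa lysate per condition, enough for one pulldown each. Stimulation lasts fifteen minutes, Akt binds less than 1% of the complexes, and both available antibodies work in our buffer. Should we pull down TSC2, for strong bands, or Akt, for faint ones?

TSC2 gives you the textbook compartment, with the Akt-bound complexes buried inside like those male-enlarged regions. Let half of them lose TSC1, and your handsome band fades by half a percent at most. You would announce that nothing happens.

So take Akt, with an antibody against the total protein. Blot for Akt, TSC2 and TSC1, and expose the eluates separately from the inputs. Check that TSC2 per Akt holds steady, then compare TSC1 per TSC2. With insulin, expect that ratio to fall by roughly half.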